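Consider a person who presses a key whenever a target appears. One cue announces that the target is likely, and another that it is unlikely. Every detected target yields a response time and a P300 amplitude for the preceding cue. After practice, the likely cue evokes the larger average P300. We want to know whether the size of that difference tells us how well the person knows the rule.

Suppose knowledge adds amplitude K to every likely cue, while preparation adds U on a fraction p of them and speeds responding. The ordinary difference is K + pU, which shrinks when an informed person seldom prepares.

Pairing likely and unlikely trials of equal response time roughly equates preparation, so mean(likely − unlikely) approximates K. Among likely cues, K cancels, so fastest-third minus slowest-third amplitude reflects U.

If only the second contrast remains, the signal appears to track cue use. Support for this model is mixed, so calculate both on your data.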